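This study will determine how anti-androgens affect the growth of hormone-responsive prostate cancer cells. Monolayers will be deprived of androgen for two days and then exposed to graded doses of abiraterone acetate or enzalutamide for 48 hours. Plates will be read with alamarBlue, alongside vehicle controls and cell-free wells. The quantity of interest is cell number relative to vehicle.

The conventional analysis equates blank-corrected fluorescence with cell number, but these drugs can raise dye reduction per cell, making an unchanged population appear to grow. Cell-free wells cannot detect this.

We will therefore use DNA content from matched wells as the primary endpoint. At each dose, we will express both blank-corrected readouts as fractions of the androgen-deprived vehicle and calculate R = relative fluorescence / relative DNA. Values consistently above one will be reported as increased reducing activity per unit DNA. Because existing evidence comes from one laboratory, a pilot will establish the effect's size here.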